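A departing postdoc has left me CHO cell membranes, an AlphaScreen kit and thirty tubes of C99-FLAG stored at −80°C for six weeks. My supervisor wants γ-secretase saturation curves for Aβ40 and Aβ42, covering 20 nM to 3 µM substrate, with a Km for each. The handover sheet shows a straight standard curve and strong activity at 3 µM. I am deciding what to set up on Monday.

Monday has to begin with purifying C99. Those tubes could be fully convincing at 3 µM and still produce scatter, lags or jumps near the bottom of my range, leaving Km unreliable. The suspected explanation is that aggregated Aβ, perhaps with C99, brings the beads together and exaggerates small amounts of product. Synthetic peptide does not mimic this, so nothing on the handover sheet clears the batch.

The enzyme must be ready when the substrate is. During purification I will solubilize membranes in newly prepared 1% CHAPSO, dilute them, and give them two to three hours at 37°C to raise activity. Once the C99 is eluted, neutralized and quantified, it goes directly into parallel reactions at 0.25% CHAPSO.

I need a time course to set the incubation, bearing in mind that Aβ40 lags by about 10 minutes and Aβ42 by about 30. Finished samples get read without delay, since waiting encourages aggregation.

Leftover C99 competes for the N-terminal antibody, so I will dilute it below 5 nM and put an equal amount in the standards. Where that would take Aβ beneath its linear range, roughly 0.25–20 nM, I will dilute less and match the higher C99 level.

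Before any fitting comes the deciding check, a dilution series of actual reactions, especially those near 20 nM substrate. Concentration times dilution factor should hold steady within replicate error. Failure across all ranges means another fresh preparation, because averaging will not fix bias.

Then I will fit v = Vmax[S]/(Km + [S]) and give each product its own apparent Km, as Aβ40's share declines with rising substrate. I won't entertain cooperativity unless odd shapes recur with fresh material.

Only one laboratory's observations underlie the storage concern, with no established safe interval or direction of error. I will keep the inherited tubes for possible activity checks at saturation, subject to the dilution test.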